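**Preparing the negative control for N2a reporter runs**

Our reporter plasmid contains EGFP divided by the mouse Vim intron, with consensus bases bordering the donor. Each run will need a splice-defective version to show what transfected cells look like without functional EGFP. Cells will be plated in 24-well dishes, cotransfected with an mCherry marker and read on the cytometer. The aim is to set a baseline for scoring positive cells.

1. **Substitute both of the first two intron bases.** With this intron and these flanks, N2a cells still fluoresce after any single substitution there. A gate set on such cells would exclude real positives.

2. **Transfect the parent and double mutant separately, in triplicate, with mCherry and no editor.** Double changes turn the signal off, but not every combination is confirmed. Include any single mutant you hope to keep.

3. **Add mCherry-only wells.** They provide an independent measure of background.

4. **Read percent positive and intensity on day three.** Require a bright parent, since a dark mutant means little otherwise. If both mutants glow, inspect the gates and look for fluorescence that doesn't require splicing.

5. **Plan ahead if the control will double as an editing sensor.** Pick two changes that one edit reduces to a fluorescent single mutant, as full repair is unnecessary.

6. **Adopt the double mutant once it matches background.** Repeat the check for another intron or a single-copy line, where general tolerance is unsettled. For routine N2a runs, stock the two-base control.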